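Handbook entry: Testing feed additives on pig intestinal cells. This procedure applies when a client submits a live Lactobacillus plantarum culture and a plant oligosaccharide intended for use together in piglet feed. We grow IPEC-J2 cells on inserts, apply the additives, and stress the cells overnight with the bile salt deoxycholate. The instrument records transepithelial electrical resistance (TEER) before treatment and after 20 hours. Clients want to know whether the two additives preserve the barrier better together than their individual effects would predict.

Each final reading arises from a night of epithelial injury and simultaneous bacterial growth. A small inoculum supplied with usable sugars can multiply a thousandfold or more, while a large one may reach the same density without them. Joint protection can therefore be missed at a routine dose. It may peak near 10⁵ cfu/mL and be absent above 10⁷. That guidance rests on sparse evidence from another strain, cell line and challenge, so every submission needs its own curve.

1. Wash the culture, because carried-over broth may affect the barrier.
2. Set deoxycholate to leave roughly 20% of baseline TEER, giving room to detect rescue.
3. Establish a positive reference. Try 20% MRS, but verify it, since its protection against toxin A may not extend to bile salts.
4. Select an oligosaccharide level giving under 10% protection alone, so that joint effects stand out.
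5. Prepare 10⁵ cfu/mL and the tenfold steps around it, from 10³ to 10⁸, with and without oligosaccharide. Never omit the low doses or the combinations, because bacteria alone can favor a far higher inoculum.
6. Read baseline TEER and apply treatments directly to the cells, as contact may be required. Challenge the whole series and its controls two hours later. Unchallenged wells can conceal an excessive dose.
7. Calculate R as final TEER over baseline, which corrects for differences between inserts. Percent protection equals 100 × (R_test − R_challenge)/(R_reference − R_challenge).
8. Select the inoculum where the combination most exceeds the sum of the individual effects. Widen the range if the best value is at an end, and repeat independently to exclude chance.
9. Log counts, viability and pH. Do not reject or buffer wells merely for approaching pH 5, which protective cultures can reach.
10. Run challenged controls with pH-matched lactic acid, killed bacteria plus oligosaccharide, and live bacteria plus lactose, to check simpler explanations. Acid controls matter here because pH alters deoxycholate solubility.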